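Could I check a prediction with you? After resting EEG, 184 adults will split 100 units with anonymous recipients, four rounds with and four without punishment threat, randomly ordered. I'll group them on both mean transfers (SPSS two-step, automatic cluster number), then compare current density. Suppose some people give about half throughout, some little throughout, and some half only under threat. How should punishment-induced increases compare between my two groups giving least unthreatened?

Each person's eight transfers become two means, and those means determine their cluster. Your three types would sit near half and half, low and low, and low and half, for unthreatened and threatened transfers respectively. Because both means enter the clustering, the information separating the two low-giving types is retained.

The first place the difference could leak away is in the rounds themselves. With random ordering, caution after a threatened round might carry into an unthreatened one, and averaging would hide that. But it would have to lift unthreatened giving most of the way to half to erase the contrast, which is incompatible with the behaviour you are supposing.

The next place is the automatic choice of cluster number, which could merge a rare type with its neighbour or split a diffuse one. Merging would require a very small group or within-type scatter approaching the separation between types. With 184 people and centres some tens of units apart, recovery of all three is the likeliest outcome, and a scatterplot of the two means will show whether it happened. The final subtraction loses nothing important, since both low groups have ample room to increase.

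So your two groups giving least unthreatened should differ sharply. Those who give little throughout should increase by about zero, while those who give half only under threat should increase by nearly the whole gap to an equal split, roughly 40 units if they start around 10. The consistently fair group should also change little. Since you defined the groups using these same transfers, report that contrast as a description of the clusters. The current density comparison is the independent test, because the EEG played no part in forming them.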